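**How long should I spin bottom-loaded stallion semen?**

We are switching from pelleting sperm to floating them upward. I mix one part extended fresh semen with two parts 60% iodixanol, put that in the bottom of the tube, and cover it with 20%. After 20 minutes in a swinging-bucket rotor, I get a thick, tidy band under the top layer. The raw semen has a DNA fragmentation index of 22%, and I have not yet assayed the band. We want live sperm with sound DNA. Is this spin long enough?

**Best answer:** Change the loading density before you adjust the time. Your mixture is 40% iodixanol, or 1.215 g/ml. Good stallion sperm are mostly lighter than 1.163 g/ml, which corresponds to 30%, while dead and fragmented ones concentrate between those densities. Both populations should therefore rise into your tidy band, just as both settle onto 40% when loaded from above. Extra spinning will not part them.

Use the 40% solution only as a cushion, with 2 ml in a 15 ml tube. Mix your extended semen 1:1 with the 60% stock, lay 2 ml of this 30% mixture on the cushion, and cover it with 2 ml of 20%. Run it at 1,000 × g for 20 minutes at room temperature. Intact sperm now rise while damaged sperm sink. Skim away the mostly malformed surface cells and harvest the 20%/30% interface.

My prediction about your present tube rests on cell densities, so check it by splitting an ejaculate between the two layouts and measuring fragmentation and viability in each band.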